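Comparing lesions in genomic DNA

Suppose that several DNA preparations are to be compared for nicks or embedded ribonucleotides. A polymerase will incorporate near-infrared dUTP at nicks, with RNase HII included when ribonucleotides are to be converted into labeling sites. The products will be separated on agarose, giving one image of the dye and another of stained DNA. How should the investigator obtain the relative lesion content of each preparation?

The first task is to establish that fluorescence in the band reflects incorporation. Electrophoresis separates DNA from free nucleotide, but dye stocks can contain fluorescent impurities that run at or near genomic DNA. A well-resolved band is therefore insufficient evidence. Uncorrected background raises intensities and, when shared among samples, compresses fold changes toward one.

On 1% agarose-TBE, CF680R-dUTP consistently carries impurities, some of which comigrate with DNA. Certain batches of Atto680-dUTP contain material running slightly more slowly than DNA, whereas others are clean. These observations rest on limited bench experience. The material has not been identified, and other dyes, suppliers and gels need their own check.

For every batch, assemble a reaction with DNA and the normal quantity of dye, omitting polymerase. Run it unpurified next to the weakest sample. Whatever fluoresces at or near its DNA band is background.

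A workable way to remove this background is to pass each stopped reaction, including the controls, through a P30 gel-filtration spin column. Verify the cleanup with a column-treated reaction lacking polymerase. Should background remain, try another batch or dye.

After electrophoresis, scan at 700 nm and then stain the DNA. For each band, calculate N = dye fluorescence / DNA stain signal, which compensates for losses on the column. For ribonucleotides, digest and label in one tube, and calculate N with RNase HII minus N from a matched reaction without it. Background cancels when it is equal in both terms. Report relative values, and test linearity with mixtures of lesion-rich and control DNA.

The amount of DNA guides the choice of dye. Atto680 works with 100–500 ng. CF680R gives roughly 14 times as much signal after cleanup, with similar fold changes, and is the first to try below 100 ng, provided the weakest sample exceeds background.

Always use the column with CF680R. With any other dye, omit it only when the batch's unpurified control is negligible beside the weakest sample.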